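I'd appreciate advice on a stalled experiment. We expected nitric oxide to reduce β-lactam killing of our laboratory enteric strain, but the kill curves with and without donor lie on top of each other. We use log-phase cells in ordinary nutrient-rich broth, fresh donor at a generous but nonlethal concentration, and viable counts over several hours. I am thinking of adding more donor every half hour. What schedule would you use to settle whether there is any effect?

Overlapping curves can result when NO inhibits respiration but the membrane stays energized. Abundant nutrients apparently offer other ways to sustain proton motive force, which killing seems to require. Extra pulses would leave those routes available, so change the medium first.

Keep your present dose, and grow and challenge cells in both broth and minimal salts plus 0.4% glucose, equally dense and aerated. Include no treatment, each agent singly, and the pair. Provided the antibiotic kills well in both, subtract the log10 surviving fraction with drug from that with the pair to get protection.

For a positive control, substitute a sublethal uncoupler, approximately 50 µM CCCP, for the donor. Also assay potential with 1 µM DiSC3(5) a quarter of an hour after adding NO, placing the signal between untreated and brighter, depolarized references for each medium.

If glucose gives more depolarization and protection, your answer depends on the medium. If only CCCP rescues cells, revisit dosing, donor lifetime and detoxification. The mechanism is not firmly established, so watch for growth arrest as well.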